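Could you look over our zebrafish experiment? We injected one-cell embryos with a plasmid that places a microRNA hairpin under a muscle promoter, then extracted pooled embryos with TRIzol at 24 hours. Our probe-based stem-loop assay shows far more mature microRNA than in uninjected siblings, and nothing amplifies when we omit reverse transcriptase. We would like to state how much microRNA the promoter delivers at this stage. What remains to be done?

Injected plasmid can follow RNA through TRIzol and register as microRNA, even with a probe. That signal mostly requires reverse transcriptase, so your blank wells cannot exclude it. The effect is established in transfected cells, so test your embryos directly.

Split each extract. Incubate one half with RNase-free DNase I and the other without it for an hour at 37°C. Add EDTA to 5 mM, heat both at 75°C for 10 minutes, and reverse transcribe 10 ng each. Using target-minus-reference ΔCt values, estimate inflation as 2^(ΔCt digested − ΔCt undigested). Base your statement on the digested halves.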